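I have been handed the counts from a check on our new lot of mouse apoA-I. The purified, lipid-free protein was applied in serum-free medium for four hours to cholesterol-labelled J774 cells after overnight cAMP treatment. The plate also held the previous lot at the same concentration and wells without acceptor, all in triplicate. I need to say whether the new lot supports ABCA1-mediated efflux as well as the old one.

Discounting these readings to a tenth because the vial says "mouse" would badly understate ABCA1. That tentative expectation, about one point out of 10-12%, belongs to apoB-depleted mouse serum, whose mature HDL collects cholesterol mainly by other routes. My wells contain lipid-free apoA-I as their only added acceptor, so I can read efflux above background as predominantly ABCA1-mediated. I will calculate 100 × medium counts / (medium + cell counts), subtract the no-acceptor value, and compare the two lots directly, reporting their ratio with its uncertainty.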